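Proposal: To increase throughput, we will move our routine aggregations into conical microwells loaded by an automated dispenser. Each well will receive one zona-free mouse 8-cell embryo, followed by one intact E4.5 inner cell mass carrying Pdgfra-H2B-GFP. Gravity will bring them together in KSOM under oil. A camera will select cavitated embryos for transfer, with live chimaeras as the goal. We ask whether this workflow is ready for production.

Review: The dispenser controls where each piece lands but not which way up, and one piece has distinct faces. Where a tissue must be enveloped, an epithelial face left uppermost can remain bare, probably because the enveloping cells, once polarised, cannot move over it.

In hand-made pairs, outward primitive endoderm stays at the surface in place of trophectoderm. The resulting blastocysts cavitate and implant, but fail before term. I see no reason for microwells to prevent this, although how often it would occur needs measuring. The camera would pass these embryos, and the losses might be attributed to the recipients.

The workflow needs a step that puts endoderm against the blastomeres, leaving the epiblast facing away. Before loading, turn the GFP-positive layer towards the host under fluorescence and attach it in M2 with 300 µg/ml phytohaemagglutinin. Rinse, load the joined pairs, and image them in the wells in case handling has dislodged any. Have the camera reject surface GFP, and stain a pilot plate for CDX2 to verify complete enclosure before production begins.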